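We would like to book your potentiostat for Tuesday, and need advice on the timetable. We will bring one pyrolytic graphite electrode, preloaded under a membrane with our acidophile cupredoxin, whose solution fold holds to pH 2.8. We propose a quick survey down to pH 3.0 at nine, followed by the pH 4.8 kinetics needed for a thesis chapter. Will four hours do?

Your timetable puts an exploratory stress ahead of the essential measurement, on a single surface-bound sample. Proteins can be less forgiving at an interface than in a cuvette, probably because binding helps to deform them, and the change may outlast the stress.

In this case the survey would take the graphite film past pH 3.5, where its signal virtually disappears. Going back to 4.8 doesn't bring it back, and salt helps little, so you would have nothing left for the thesis measurements.

Please schedule acid exposure as something a film may never recover from, however well the dissolved protein copes. Book a full day, bring stock protein, and give the morning to the kinetics at 4.8. In the afternoon we can find how low this protein can go on your graphite, loading afresh for pH 4.4, 4.0 and 3.6. Each loading needs scans at 4.8 before and afterwards, to show what fraction of its baseline-subtracted peak area survives. Reserve one more slot for the comparison film, which gets identical swaps without leaving 4.8.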